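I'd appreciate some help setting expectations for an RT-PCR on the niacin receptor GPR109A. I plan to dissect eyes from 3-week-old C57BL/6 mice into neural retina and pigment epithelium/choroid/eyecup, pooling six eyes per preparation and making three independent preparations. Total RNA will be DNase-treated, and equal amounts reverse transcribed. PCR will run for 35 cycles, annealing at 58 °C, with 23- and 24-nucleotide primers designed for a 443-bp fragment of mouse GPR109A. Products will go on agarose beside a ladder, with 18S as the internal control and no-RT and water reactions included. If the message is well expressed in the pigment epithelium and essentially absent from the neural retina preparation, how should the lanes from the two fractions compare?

I'll start with what ordinary RT-PCR takes for granted, which is clean RNA, of the sort obtained from unpigmented cells, and a way to tell cDNA from genomic DNA. The GPR109A coding region has no introns, so genomic DNA could give the same product, but the DNase treatment and no-RT reactions cover that. Cleanliness is more interesting, because C57BL/6 pigment epithelium and choroid contain melanin, which can accompany RNA and inhibit the enzymes. To erase a well-expressed message after 35 cycles, though, inhibition would have to be severe. Modest inhibition would only dim the band. Abundant 18S could hide a partial effect, so if the RNA looked brown or the target were unexpectedly weak, I'd clean it up or dilute the template.

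Could the primers amplify something unrelated of similar length? Both would need to bind the wrong transcript, facing each other and roughly 443 bp apart, well enough to amplify at 58 °C. With specifically designed 23- and 24-mers, I think that is unlikely. Mispriming more often gives smears or products of other sizes, and sequencing one band would readily confirm its identity.

I also wonder about pigment epithelium sticking to the retina during dissection, since 35 cycles can reveal traces. But the premise is that the retinal preparation itself essentially lacks the message, so this should yield a faint band at most.

I therefore expect a clear 443-bp band in the pigment epithelium/choroid/eyecup lanes from all three preparations, and no band, or only a trace, in the neural retina lanes. The 18S bands should be strong and broadly similar in both fractions, and the no-RT and water lanes should lack the product. I'd read that as a qualitative difference between fractions, remembering that the eyecup contains other cell types besides pigment epithelium.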